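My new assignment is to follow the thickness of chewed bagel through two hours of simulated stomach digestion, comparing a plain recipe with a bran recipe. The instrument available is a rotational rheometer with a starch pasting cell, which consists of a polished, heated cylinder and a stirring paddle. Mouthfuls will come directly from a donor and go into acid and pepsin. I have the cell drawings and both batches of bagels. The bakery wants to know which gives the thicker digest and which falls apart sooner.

A torque reading describes a digest only if the stirrer actually mixes it. Chewed bagel will enter this cell as a doughy wad in watery fluid, and the polished wall will let the paddle push it around whole. That is the same difficulty that arises in a Rapid Visco Analyser. I would expect late breakdown and a viscosity error of unknown size and direction.

The wad needs a fixed obstacle, so I will keep the full-sized paddle and fasten three plastic baffles vertically to the wall, 120° apart. In the analyser, strips measuring 1 × 1 × 50 mm leave about 1 mm of clearance. I will use my drawings to size strips for a similar gap. A smaller stirrer would probably just give the wad more room.

Those dimensions are unproven in this cell, so I need a pilot. I will check free rotation, adhesion in warm acid, and whether bran jams the gap or dough rides on the paddle. After any adjustment, geometry and speed stay fixed.

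I will reject the donor's first three boluses and determine bolus dry matter for each bagel. For every 25 ml of working volume, I need a mass in grams of 3.1 divided by the dry matter fraction. Water takes this to 25% solids, and a 1:1 dilution with gastric fluid, pepsin and acid takes it to 12.5% at pH 3. I will run randomised triplicates for 120 minutes at 37 °C and 120 rpm, saving every second unsmoothed.

The final baseline answers the thickness question, though only comparatively, since I have altered the cell. Brief spikes probably mean fragments are catching at the baffles, so the time they stop suggests which bagel disintegrates sooner. To verify breakdown, I will neutralise with bicarbonate and wet-sieve that day on meshes from about 3 mm to 0.25 mm.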